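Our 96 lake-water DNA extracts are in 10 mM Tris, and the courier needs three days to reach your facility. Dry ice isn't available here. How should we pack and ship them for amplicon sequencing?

Ship them with frozen gel packs in an insulated box. Purified DNA in Tris will be fine for three days, even once the packs thaw.

Send about 20 µL of each, keeping the rest frozen as a backup. Leakage between wells is the main risk, so use a skirted PCR plate with tight strip caps or heat-sealed foil, or screw-cap tubes if you can't get a good seal. Spin down, freeze, then bag the plate between pieces of stiff card and pad it so nothing moves.

Include your extraction blanks and a plate map with concentrations, and email us the map and tracking number. Dispatch on a Monday to avoid a weekend in a depot. For customs, if needed, describe them as purified, non-infectious environmental DNA for research.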